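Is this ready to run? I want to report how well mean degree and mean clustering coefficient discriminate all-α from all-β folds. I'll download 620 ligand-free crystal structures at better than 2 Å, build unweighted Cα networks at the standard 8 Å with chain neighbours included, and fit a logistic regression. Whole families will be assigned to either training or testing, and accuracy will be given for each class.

Best answer: People will ask about relatives leaking into the test set, but your split by family deals with that.

The weak point is that a conventional threshold stays fixed while the measures go on trial. Conventions needn't suit a particular contrast. If one is loose enough to connect both kinds of object similarly, careful validation will simply confirm a poor score that the threshold created.

Your 8 Å radius is that loose, probably because it completes triangles in sheets as well as helices. You would underrate both measures, and readers would readily accept the explanation that averages throw away sequence separation.

Add a loop over cutoffs before running it. Those two averages separate the classes at around 5.5 Å, and a coarse scan can miss this altogether: separation appears only below about 6 Å, while at 5.0 Å degree drops to 2–3, clustering approaches zero and the classes swap places. Cover 5.0–8.5 Å, using 0.1 Å increments between 5 and 6 Å. Refit each time, choose the cutoff without touching your test families, and report how wide the successful range is alongside the held-out accuracies.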